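Genetic crosses reveal whether one mutation worsens or relieves another. In yeast, a mutant form of the cell-cycle protein Net1 relieves defects in completing mitosis, yet reportedly worsens them when it carries a detection tag. The mechanism is unknown, but the pattern is general: a label and a mutation together need not behave like the mutation alone.

The following problem comes from biochemistry.

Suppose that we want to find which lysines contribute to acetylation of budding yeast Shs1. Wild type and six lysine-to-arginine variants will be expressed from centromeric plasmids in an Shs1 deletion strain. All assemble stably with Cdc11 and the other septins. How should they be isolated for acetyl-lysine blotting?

Tagging each variant would again put two alterations in one protein while crediting the outcome to one. The Net1 case cannot predict the direction, but for Shs1 it is known: C-terminal GFP removes much of the acetylation signal, and triple HA apparently removes nearly all. An important substitution might then have little left to reduce, and be scored as irrelevant.

Build the plasmids without tags, and isolate every variant through Cdc11-GFP in the host. Separate Shs1 from Cdc3 on a 7.5% gel, using an empty-vector lane to confirm the band. Probe with two acetyl-lysine antibodies, since they recognise different sites, and compare each variant with wild type after correcting for Shs1 recovery.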